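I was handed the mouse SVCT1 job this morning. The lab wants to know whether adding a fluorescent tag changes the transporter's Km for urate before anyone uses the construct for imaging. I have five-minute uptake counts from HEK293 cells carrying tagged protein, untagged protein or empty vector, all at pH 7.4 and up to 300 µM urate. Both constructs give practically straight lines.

Straight lines come from sampling well below Km, and neutral buffer won't dissolve enough urate to fix that. At pH 10 I can reach 1.5 mM. My instinct is to deduct activity for the dianion and stressed cells, but mouse SVCT1 should keep about 100% over five minutes.

That expectation is thinly supported, and the tag could matter. I'll compare vector-corrected uptake of 10 µM urate at both pH values, with sodium matched. If both constructs hold steady and cells remain intact, I'll fit full alkaline curves and compare their pH 10 Km values.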